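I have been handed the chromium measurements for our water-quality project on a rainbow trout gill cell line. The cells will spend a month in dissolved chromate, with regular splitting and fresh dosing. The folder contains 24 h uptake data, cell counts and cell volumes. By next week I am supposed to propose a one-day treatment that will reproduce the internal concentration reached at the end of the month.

I cannot simply project day one upward. In passaged human A549 cells, chromium can settle near a third of its 24 h level despite redosing and slower growth. That thin evidence gives me no ratio for trout, but I should include lower acute doses. I will propose a pilot of at least two weeks, measuring weekly until levels hold steady. My estimate will be acute test dose × chronic burden / acute burden, both corrected for background. Then I will bracket it at matching cell density and interpolate.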